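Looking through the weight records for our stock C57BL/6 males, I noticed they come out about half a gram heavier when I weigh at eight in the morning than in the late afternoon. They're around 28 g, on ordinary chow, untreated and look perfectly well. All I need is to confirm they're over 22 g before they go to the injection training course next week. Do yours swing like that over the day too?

That swing is normal. Mice eat and drink mostly in the dark, so they carry more food and water in the morning and lose some by late afternoon. Half a gram is only about 2% of their weight.

At around 28 g, yours clear the 22 g cutoff at either time, so weigh them whenever suits you and send them on the course.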